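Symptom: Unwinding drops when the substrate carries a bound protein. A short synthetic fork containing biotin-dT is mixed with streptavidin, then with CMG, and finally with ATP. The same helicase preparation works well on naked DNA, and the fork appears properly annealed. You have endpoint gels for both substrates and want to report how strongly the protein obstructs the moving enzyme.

Likely cause: Fewer helicases may have got onto the DNA. Protein bound near the junction beforehand can roughly halve the yield even when CMG passes it freely, so the ratio between your lanes cannot measure obstruction.

Remedy: Change the order to helicase, roadblock, ATP. Give CMG (50 nM) two hours at 37°C on the naked fork (5 nM) in 0.1 mM ATPγS. Next bind excess traptavidin, trying 5–10 minutes and confirming saturation by gel shift. Start unwinding with 2.5 mM ATP plus excess biotin, and quench after 10 minutes at 30°C.

Interpretation: Run both orders beside a reaction lacking the roadblock. If late addition restores the yield, the defect was in loading. Steric hindrance is the presumed reason, although this test does not prove it. Strong inhibition should persist with a leading-strand block.

Also check: Streptavidin can hold well on a single-stranded oligo yet slip off the annealed fork. Challenge the duplex with free biotin, without CMG, for the assay's time and temperature. Traptavidin or a PEG4 spacer improves retention.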